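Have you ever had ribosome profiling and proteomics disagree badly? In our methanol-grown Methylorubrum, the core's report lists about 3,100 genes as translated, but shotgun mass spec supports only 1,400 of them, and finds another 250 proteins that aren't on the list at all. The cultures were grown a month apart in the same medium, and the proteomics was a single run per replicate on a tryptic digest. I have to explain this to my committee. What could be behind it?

Most of this gap is probably ordinary mass spec undersampling. About 1,650 proteins is a reasonable yield from single runs, and ribosome profiling routinely detects more genes. The 250 deserve the closer look. I'd consider these causes, in order:

1. Limited proteomic depth probably explains most of the 1,700 unsupported genes. Scarce, small and membrane proteins are easily missed, and abundant methanol dehydrogenase adds to the dynamic range problem. Plot the fraction detected by mass spec against binned footprint density. A steady rise supports this explanation, and fractionation or DIA would improve coverage.
2. The core's calling criteria may exclude many of the 250. Ask for raw counts and thresholds, then view those genes in a browser. Good coverage without a call points to filtering, especially if periodicity was required. Duplicated genes can also vanish when multimapping reads are discarded.
3. The annotations may differ. Check that both analyses used the same release, locus tags and plasmids, and match by protein sequence if necessary. Do this first because it's quickest.
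4. Some protein identifications may be weak. A 1% protein FDR would explain only about 17, but filtering only at the peptide level allows more. See how many of the 250 have two unique peptides in multiple replicates.
5. The cultures may really differ. Stable proteins persist after translation stops, and harvest density, methanol depletion or trace lanthanides can shift expression. Suspect this for confident proteins with no footprints, especially if they cluster in operons. Comparing MxaF and XoxF across the datasets is a useful check.

For the committee, bring the detection plot and a breakdown of the 250 by cause. Lead with the fact that 85% of detected proteins are on the translated list, and explain that failing to detect a protein is weak evidence against translation. I'd only repeat both assays, from one split culture, if an important conclusion rests on the unexplained genes.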